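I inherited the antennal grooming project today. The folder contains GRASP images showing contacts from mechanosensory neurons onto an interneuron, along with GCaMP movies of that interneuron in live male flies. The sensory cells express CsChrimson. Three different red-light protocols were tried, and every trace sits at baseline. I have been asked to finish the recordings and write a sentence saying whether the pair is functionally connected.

I can't write "nonfunctional" yet, because inhibition could be hiding the response under all three protocols. Provided this synapse doesn't itself use the receptors I'd block, I'll bathe the brain in 150 µM picrotoxin plus 50 µM CGP54626 for 15 minutes, then restimulate in the drugs while imaging the dendrites. I'll also try 300 µM picrotoxin, as these doses are only starting points. The bath releases spontaneous activity, so I need light-locked responses that identically drugged, retinal-free flies lack. I'll report the saline traces too, and call continued silence inconclusive.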